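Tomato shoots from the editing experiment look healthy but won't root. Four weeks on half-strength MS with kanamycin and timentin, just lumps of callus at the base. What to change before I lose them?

Drop the kanamycin first, as it often inhibits rooting even in transgenic shoots. Cut off all the callus, recut just below a node, and move the shoots to fresh half-strength MS with 1 to 1.5% sucrose, timentin and 0.1 to 0.2 mg/l IBA. Expect roots in one to two weeks. If your medium already contains auxin, go hormone-free instead, since excess encourages callus.

Some shoots may be untransformed escapes, so take a leaf from each for transgene PCR and target sequencing.

If nothing roots in three weeks, dip freshly cut bases in rooting powder and keep them in moist plugs under a humidity dome, or graft them onto tomato seedlings. Keep a nodal cutting of each valuable line in culture as insurance.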